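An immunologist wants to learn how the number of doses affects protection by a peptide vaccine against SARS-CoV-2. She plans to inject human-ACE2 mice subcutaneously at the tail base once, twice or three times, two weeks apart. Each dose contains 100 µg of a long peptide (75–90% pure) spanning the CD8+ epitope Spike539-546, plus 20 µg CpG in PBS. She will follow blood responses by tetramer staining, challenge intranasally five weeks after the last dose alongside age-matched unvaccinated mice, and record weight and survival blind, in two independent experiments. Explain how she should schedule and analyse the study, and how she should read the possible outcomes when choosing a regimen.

Let's draw the timeline backwards from challenge, because we want dose number to vary while age and time since the last dose stay fixed. With challenge at week 9, we give three doses at weeks 0, 2 and 4, two at weeks 2 and 4, and one at week 4. We randomise one cohort, balanced for sex, and challenge everyone together. The mice need the H-2b background that presents this epitope.

Could repeated CpG protect by itself and mimic a dose effect? It would have to sustain substantial airway protection five weeks after a tail-base injection. Its innate effects mostly fade over days to a couple of weeks, so that is unlikely, and unvaccinated controls are adequate for choosing a regimen. Could peptide purity matter? The stated range changes the delivered amount by only about a fifth, which is small beside the effect of a booster, and using one lot removes that variation.

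We can therefore run the study as planned. We measure tetramer-positive cells about a week after each dose and just before challenge. We make survival to predefined humane endpoints the primary outcome, using log-rank comparisons stratified by experiment, with planned contrasts against controls and between two and three doses. We model weight over time, remembering that losing the sickest mice flatters later averages.

If only three doses protect, we choose three. If two and three both protect, we choose two provided the confidence interval excludes a worthwhile benefit from the third, and the same logic applies to one dose. If tetramer responses rise without better survival or weight, the vaccine is immunogenic but has not shown protection. Weight loss followed by recovery suggests control of established infection, as we would expect from CD8 cells. Protection decides the regimen, and our conclusion applies to five weeks after the final dose.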